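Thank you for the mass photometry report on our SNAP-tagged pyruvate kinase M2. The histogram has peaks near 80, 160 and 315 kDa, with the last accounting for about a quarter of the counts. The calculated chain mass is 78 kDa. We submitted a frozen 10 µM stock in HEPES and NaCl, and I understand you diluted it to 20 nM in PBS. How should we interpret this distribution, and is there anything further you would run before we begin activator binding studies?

The peaks fit monomer, dimer and tetramer, expected at 78, 156 and 312 kDa. That mixture is reasonable for PKM2 at 20 nM, where tetramers tend to dissociate. Counts represent particles, so a quarter as tetramers means roughly 40 to 55% of your chains are tetrameric. The stock probably contains more.

Before the binding studies, I would run a series from about 5 to 50 nM in your intended assay buffer, typically HEPES with 100 mM KCl and 5 mM MgCl₂, since phosphate can influence PKM2. Compare readings immediately and 30 minutes after dilution to establish the equilibration time.

Then add 50 to 100 µM fructose-1,6-bisphosphate (FBP) or 10 µM TEPP-46 as a positive control, keeping it in the measurement drop and matching any DMSO. A clear shift towards tetramer would show that the tagged protein responds. An LDH-coupled assay at low PEP, with and without FBP, would confirm activation. If the response is small and basal activity high, suspect FBP carried through purification, which is common with bacterial expression. If activity and the tetramer fraction both stay low with activator, run untagged PKM2 under the same conditions to see whether the tag is hindering assembly.

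Your present distribution leaves useful room to detect activation. Keep protein concentration and incubation time constant across compounds, and use a fresh aliquot each day.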